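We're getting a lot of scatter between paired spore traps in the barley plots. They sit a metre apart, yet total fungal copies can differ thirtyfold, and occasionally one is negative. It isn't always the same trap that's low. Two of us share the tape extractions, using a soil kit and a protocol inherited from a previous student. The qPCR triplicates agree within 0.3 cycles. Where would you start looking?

I would start with the extraction, especially bead beating. Tight triplicates largely clear the qPCR pipetting, and traps a metre apart should rarely differ thirtyfold. A negative for total fungi in a barley plot almost certainly means a failed sample.

The likely causes, in order, are these:

1. Lysis or recovery is uneven. Tape can fold onto itself or stick to the tube wall, shielding the spores. Cut it into small pieces, keep the adhesive facing the beads, and standardise beating, starting with two 45 second runs at 6 m/s or ten minutes on a vortex adapter. Check that the adhesive does not come off in clumps. Transfer a fixed volume of supernatant, avoiding any grease. If your inherited protocol soaks the tape in acetone or ethanol and extracts only the dried residue, compare it with beating the tape itself. That soak can lose the whole signal from adhesive PCR film, though your tape may behave differently.

2. The two of you read the protocol differently. Sort existing results by operator and batch, then watch each other extract, comparing tape area, buffer preparation, the dry spin and elution.

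3. Some extracts are inhibited by adhesive, dust or residual ethanol, which triplicates will not reveal. Use less template or add BSA at about 0.4 µg/µL.

4. The traps collect unequally. Check adhesive coating, height relative to the canopy, rain exposure, and airflow or rotor speed if they are powered.

The quickest test is to rerun several discordant pairs neat and at 1:10. Dilution should add about 3.3 cycles. A much smaller shift, or a negative turning positive, indicates inhibition.

Next, dry about 100,000 counted spores onto each of twelve coated tapes and extract six each. Each of you should also extract a blank tape and three equal doses pipetted straight into bead tubes. Scatter only with tape implicates tape handling, scatter in both sets implicates beating or purification, and an offset between you suggests technique. Aim for agreement within about one cycle. If everything is tight, extract lengthwise halves of field tapes separately. Matching halves from disagreeing traps point to collection.

From now on, add a fixed amount of nonfungal control DNA to the lysis buffer. It flags losses and inhibition, though not poor spore breakage.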